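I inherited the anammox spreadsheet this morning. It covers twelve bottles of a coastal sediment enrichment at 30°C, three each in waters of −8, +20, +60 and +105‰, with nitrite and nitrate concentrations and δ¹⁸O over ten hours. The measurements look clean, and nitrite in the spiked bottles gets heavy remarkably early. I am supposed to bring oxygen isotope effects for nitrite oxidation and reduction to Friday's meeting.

Normally I would run one global fit, but that would average away any dependence on the water. Early labelling means fast nitrite–water exchange, and whatever my equations miss there will leak into the isotope effects, especially at +105‰.

So I need twelve fits, with each parameter plotted against water δ¹⁸O. Can I trust the combined nitrate term, E = ⅔εoxidation + ⅓εwater? No, it can drift despite narrow error bars, so I will plot it too. If everything is flat, I can pool. Any stubborn slope goes on Friday's slide as model uncertainty.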